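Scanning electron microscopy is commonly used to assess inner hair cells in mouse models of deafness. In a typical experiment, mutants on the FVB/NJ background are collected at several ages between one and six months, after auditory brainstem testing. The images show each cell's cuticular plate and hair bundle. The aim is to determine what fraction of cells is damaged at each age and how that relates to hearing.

Collect wild types at every age you intend to score, matched for background and cochlear position. The need follows from how a surface gets its shape.

Let W(t) be the mean wild-type apical area at age t, and D(t) the mutation's contribution. The mutant area is M(t) = W(t) + D(t). Subtracting a young reference gives:

M(t) − W(young) = D(t) + [W(t) − W(young)].

The bracket vanishes only if normal cells stay unchanged. Yet FVB/NJ plates can enlarge and gain a small knob by about four months, then spread over supporting cells by six, while hearing remains good. Subtracting W(t) isolates D(t), and the remaining steps follow.

1. Since normal shape depends on age, derive criteria from each age's controls. Record area and knobs separately at a constant viewing angle. Revise criteria that condemn many older controls.

2. Since different interiors can produce similar surfaces, examine ambiguous bulges by transmission electron microscopy of radial sections. An aged normal plate is homogeneous and dense, including its overhang. A pathological one may be interrupted or displaced to the border, with the apex protruding into the scala media.

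3. Since sections sample few cells, cross-check by confocal labeling. Actin and spectrin normally fill the plate except at the former kinocilium site, and microtubules encircle it. Central gaps containing microtubules indicate remodeling. This contrast is established only up to two months, so check older controls.

4. Since swollen plates can accompany either good or poor hearing, score bundles separately. For each structure, divide affected cells by cells examined, and plot that fraction against response amplitude loss at the corresponding frequency.

W(t) must be measured in your own animals. The evidence comes from one colony, leaves the size, cause and exact onset unsettled, and should not be extended to other strains or outer hair cells.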